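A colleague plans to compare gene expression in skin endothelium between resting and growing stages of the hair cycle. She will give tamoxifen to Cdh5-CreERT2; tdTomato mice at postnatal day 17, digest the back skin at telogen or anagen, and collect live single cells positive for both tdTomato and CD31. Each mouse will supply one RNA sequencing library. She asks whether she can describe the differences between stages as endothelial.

She can. The thing to look for in a plan like this is whether the reporter alone decides which cells count as endothelium. In back skin, Cdh5-CreERT2 also recombines in the perineurial cells that wrap nerve bundles, because they too express Cdh5. A gate drawn only on tdTomato collects a mixture in which roughly one cell in seven is perineurial, and their transcripts would pass for vascular ones. The same overlap complicates knockouts, where a change in nerves could come from deletion in the sheath.

Her gate, however, also requires CD31. Perineurial cells lack that protein, so they will be left out of the collection tube even though they are red. She is also deleting no gene, so there is no knockout phenotype to assign to one cell type or another. A second driver would add nothing to this comparison.

She should set the gates with her usual staining controls, sort the double-positive cells as planned, and report the differences between telogen and anagen as changes in endothelial expression.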